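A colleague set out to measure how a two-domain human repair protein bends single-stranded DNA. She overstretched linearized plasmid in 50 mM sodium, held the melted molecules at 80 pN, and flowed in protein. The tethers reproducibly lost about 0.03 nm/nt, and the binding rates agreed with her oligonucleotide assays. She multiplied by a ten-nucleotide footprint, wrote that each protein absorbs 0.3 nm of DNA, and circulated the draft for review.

The 0.3 nm figure is not yet supported. A melted plasmid usually retains its peeled strand, and a protein that links the two strands spreads the load across both. The tether then shortens even if neither strand bends.

The draft should first estimate this effect from x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Taking L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm gives 0.60 nm/nt at 80 pN and 0.55 at 40 pN. Complete coupling would therefore remove 0.05 nm/nt, and partial coupling could explain everything she saw. Reproducible traces and matching rates cannot validate the amplitude's interpretation.

The calculation does not prove coupling, so she needs a true single strand. She can nick one strand twice, overstretch to release the intervening segment, verify the bare polymer curve, and repeat at the same force in the same buffer. If most of the shortening vanishes while binding and washout rates indicate high occupancy, it required the complement. Any bending claim should rest on this new substrate, including lower forces where compaction is less suppressed.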